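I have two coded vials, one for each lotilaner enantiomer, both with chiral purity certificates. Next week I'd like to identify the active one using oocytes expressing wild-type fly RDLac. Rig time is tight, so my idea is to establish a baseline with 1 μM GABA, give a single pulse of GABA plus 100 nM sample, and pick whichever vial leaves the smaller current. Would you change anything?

That shortcut is likely to pick the wrong vial. On first contact under your conditions, active lotilaner makes the peak about 30% bigger on average, while the inactive enantiomer leaves it near baseline. Inhibition, also around 30%, appears on the second pulse.

So add at least one more drug pulse, and never merge it with the first. Hold fresh oocytes at −80 mV and give five 30-second GABA pulses, one per minute. Provided the last responses agree, go straight to co-application, using one vial per cell. Compare every peak and 30-second current with the fifth baseline response. Cells differ a lot, so allow about ten per vial and calculate a mean for each pulse.

Include separate cells with 100 nM fipronil, which should inhibit from the outset. The inactive vial should average within about 10% of baseline, and a small sag may just be desensitization or a trace of its partner.

Call the vial that inhibits the second and later peaks active, and report its initial enhancement as a separate result.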